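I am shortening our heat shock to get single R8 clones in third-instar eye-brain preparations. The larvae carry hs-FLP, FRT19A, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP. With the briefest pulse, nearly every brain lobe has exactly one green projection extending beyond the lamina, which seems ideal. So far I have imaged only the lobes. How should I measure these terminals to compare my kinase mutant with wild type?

Ordinarily you would take a lone deep projection for a clonal R8, but Gal80 does not keep Bolwig's nerve dark. This larval optic nerve should give you one green bundle even without clones, so your pulse may be producing almost none.

Confirm that pattern in unshocked siblings of the full genotype, since the supporting evidence is limited. Then image disc, stalk and lobe together. Exclude the bundle that crosses the disc from the direction of the mouth hooks, and measure only axons traceable to GFP-positive, Senseless-positive cells in the disc.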